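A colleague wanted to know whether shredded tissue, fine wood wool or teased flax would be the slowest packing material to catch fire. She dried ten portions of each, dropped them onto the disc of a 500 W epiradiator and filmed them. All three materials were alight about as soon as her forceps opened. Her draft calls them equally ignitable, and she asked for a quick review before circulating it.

The conclusion does not follow yet. Very thin material touching so hot a surface can ignite in the time it takes to put it down, which hides any real differences. Extra portions or a faster camera are unlikely to help, because placement itself blurs the start of the clock.

She should repeat the work with less heat. Have her mount 2-mm wire mesh roughly 1 cm over the disc and aim for a thermocouple reading of 370–400 °C on the bare mesh, under steady airflow. She can then load matching 0.2 g portions and count frames from loading to first flame.

Those settings have limited support and were developed for grass, where delays of a few seconds are expected, so she must try them on her own fibres. The quickest material should wait many frames, well beyond handling time, and the slowest should still flame. Immediate flames call for a higher mesh, and smouldering alone calls for a lower one. Once one height suits all three materials, she should use it throughout.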